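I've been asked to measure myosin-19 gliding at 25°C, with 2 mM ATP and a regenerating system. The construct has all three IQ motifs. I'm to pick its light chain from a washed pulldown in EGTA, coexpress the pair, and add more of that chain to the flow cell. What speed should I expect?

ATP depletion is the usual worry, but the regenerating system covers that. I'm less comfortable taking a parts list from processed material, since processing can remove the less durable parts. Rice leaves that are briefly fixed and chemically cleared can lose fluorescent reporter signal, possibly through poor fixation, so positive cells look negative.

My wash is the clearing step, and calmodulin is probably its casualty. I expect stalled filaments and well under full speed, which I might mistake for the motor's nature.

An EGTA pulldown shows the tightly held regulatory chain and can miss calmodulin, which apparently fills two of this motor's three sites even in EGTA. I'll pull down in 1 mM calcium too, then titrate both chains singly and together in EGTA, spanning 0–10 µM calmodulin. Surplus regulatory chain can slow gliding, so if calmodulin rescues movement, it alone goes into the buffer, at saturation.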